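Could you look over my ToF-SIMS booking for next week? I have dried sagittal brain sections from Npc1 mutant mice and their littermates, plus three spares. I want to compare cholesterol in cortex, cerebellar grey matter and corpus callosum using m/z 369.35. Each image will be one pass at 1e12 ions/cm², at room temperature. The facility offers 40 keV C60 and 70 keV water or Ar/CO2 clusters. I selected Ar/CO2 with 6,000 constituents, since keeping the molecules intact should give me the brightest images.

Please change your starting beam to water clusters. Two of your three regions are grey matter, and Ar/CO2 could leave them nearly empty in both genotypes.

Keeping molecules intact only helps if enough are ejected and ionised. Your chosen cluster carries about 0.3 eV/u, close to the 0.2 eV/u below which yields fall, and it lacks water's boost to ionisation. C60 at 40 keV carries about 56 eV/u and fragments more, yet should give you more m/z 369.35 than Ar/CO2. I would still begin with water, because C60 ranges from excellent to nearly blind in grey matter depending on the laboratory, for reasons not yet established.

First, tune the clusters. Divide the beam energy by the product of the target energy per mass and the mean constituent mass. Water at 0.20 eV/u and 18 u comes to roughly 20,000 molecules. If you want to test Ar/CO2, aim for 0.35 eV/u, or about 5,000 constituents, but expect it still to trail C60.

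Next, use your spares to run each beam on fresh tissue at the same dose. Calculate counts / (dose × area) for about five areas in cortex and five in corpus callosum, and average by region. Look at the cerebellum too. The evidence behind my ranking is thin, and water's advantage over C60 on pure films may not appear in your sections.

Then check that cholesterol is visible throughout, and compare your corpus callosum-to-cortex ratio with independently measured concentrations. If water and C60 both work, keep water for the genotype comparison, as it seems less vulnerable to matrix effects.

Finally, if you add the negative ion at m/z 385.35, use water at 0.35 eV/u, or about 11,000 molecules. Both other beams are weak in grey matter in that polarity. If you move to depth profiling, compare the beams afresh, because damage builds up.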